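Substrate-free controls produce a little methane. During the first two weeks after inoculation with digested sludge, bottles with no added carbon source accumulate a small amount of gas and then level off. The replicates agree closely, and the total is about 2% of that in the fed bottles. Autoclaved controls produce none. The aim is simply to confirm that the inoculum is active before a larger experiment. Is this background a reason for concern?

No, this is what healthy digested sludge normally does. It carries residual organic matter and decaying biomass, which yield a little methane until the readily degradable part runs out. A background of 2% is comfortably low, and the close replicates and plateau show that it is predictable. The absence of methane in the autoclaved controls confirms a biological source, while the roughly fiftyfold higher production in the fed bottles shows that the inoculum is active. You can go ahead.

For the larger experiment, a few routine steps will keep the results easy to interpret:

- Include triplicate substrate-free bottles with the same amount of inoculum, and subtract their mean methane from the fed bottles at each time point.
- Include a positive control. Microcrystalline cellulose tests the whole food chain and should give roughly 340 to 395 mL of methane per gram of volatile solids, expressed as dry gas at 0 °C and one atmosphere. Acetate at 10 to 20 mM is quicker if you only need to check the acetate-using methanogens.
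- For a methane potential test, start with an inoculum to substrate ratio of about 2:1 on a volatile solids basis, which helps to prevent acidification.
- Use the sludge soon, ideally within a few days of collection, because long storage tends to lengthen the lag. If you collect a new batch, its own blanks and positive control will serve as the activity check.

The background would only matter if you planned much smaller substrate doses or a poorly degradable substrate, where the same amount of methane would be a larger share of the total. In that case, preincubate the sludge without feed for about a week at the experimental temperature. Otherwise, use it just as you did here.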